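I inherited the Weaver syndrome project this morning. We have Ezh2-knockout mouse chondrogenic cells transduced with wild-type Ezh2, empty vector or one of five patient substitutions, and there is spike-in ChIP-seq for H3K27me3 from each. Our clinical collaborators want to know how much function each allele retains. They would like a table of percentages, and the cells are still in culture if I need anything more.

Before dividing anything, I need a sample that shares the patient alleles' background. Empty vector may not. Losing EZH2 can raise EZH1 protein, and restoring even inactive EZH2 lowers it, perhaps by reclaiming their shared PRC2 partners. I could be subtracting methylation that my rescued cells no longer have.

So I need another arm, rescued with a catalytically dead protein. I'll use the mouse counterpart of human Y731F, after checking the numbering, and rerun the arms together at matched, near-endogenous expression. Within each replicate, using spike-in-normalized signal over fixed targets, I'll compute 100 × (allele − dead)/(wild type − dead).

Is that worth a rerun? If empty vector sat a quarter of the way from dead to wild type, an allele retaining 25% would reach the clinicians as a complete null, so yes.

I don't know whether these mouse cells have such a gap, and EZH1's role rests on correlation. I'll report empty vector on the same scale and blot EZH1 throughout. Every construct also needs a western and co-immunoprecipitation, because one that fails to assemble could leave EZH1 high and look partly active.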